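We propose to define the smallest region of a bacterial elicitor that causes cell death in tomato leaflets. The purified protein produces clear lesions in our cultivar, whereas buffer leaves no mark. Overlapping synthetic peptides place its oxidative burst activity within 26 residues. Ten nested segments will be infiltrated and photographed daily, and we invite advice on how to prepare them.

Most reviewers would ask whether infiltration wounds could be mistaken for lesions, but your clean buffer control answers that. My concern is that fragments validated by a quick response will now be judged by a slow one. An isolated fragment may manage the first and miss the second, probably because it degrades or folds poorly. Some fungal elicitor peptides behave this way, and yours might. Green leaflets would then lead you to reject segments that contain everything needed for recognition.

Keep synthetic peptides for the burst, and prepare the ten segments behind a His tag and maltose-binding protein (MBP), since a nonlethal peptide's sequence can kill in that form. Purify on nickel resin without cleaving. Infiltrate at equal molarity, well above the whole protein's half-maximal dose, beside MBP alone and the full-length fusion. Compare the 26-mer free and fused to learn whether format matters in tomato. Call a segment inactive at that dose only if its intact fusion repeatedly resembles MBP while a longer one kills.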